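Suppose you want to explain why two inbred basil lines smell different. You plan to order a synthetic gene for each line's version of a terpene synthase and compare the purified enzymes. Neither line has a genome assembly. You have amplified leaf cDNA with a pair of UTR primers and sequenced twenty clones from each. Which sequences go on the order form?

A sequence's share of the clones measures its share of the PCR product, which can be very different from its share of the RNA. Imagine a first exon that has been duplicated, with either copy splicing onto the rest of the gene. Your inbred plant can now make two proteins. Give those transcripts different 5′ UTRs, and moving the forward primer may reverse which one dominates. You could spend months measuring the kinetics of the minor enzyme.

So give both lines two forward primers from the beginning. Put one near the start codon and the other farther up the UTR, without overlap. Use separate tubes and the same reverse primer, clone all sizes, and compare about twelve clones from each tube.

If both support one sequence, with no recurring alternative except splice variants, order it, remembering that agreement cannot exclude a very divergent copy. Otherwise, sequence the genomic region, extending well upstream, and establish where each transcript originates. Then order every confirmed form. To learn which one the leaf mostly expresses, use 5′ RACE from an exon they share.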